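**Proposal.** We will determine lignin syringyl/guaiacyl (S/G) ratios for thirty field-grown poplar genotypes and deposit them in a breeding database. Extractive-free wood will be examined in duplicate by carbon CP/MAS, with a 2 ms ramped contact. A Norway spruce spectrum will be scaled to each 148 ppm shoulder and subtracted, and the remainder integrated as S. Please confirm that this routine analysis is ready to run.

**Review.** The last step takes a profile established in one system as fixed for a different one. Whatever is peculiar to the first then enters every result, and duplicates cannot expose it. Membrane modellers run into this when they reuse a simulation box validated on a simplified model: the detailed model needs a larger one, and longer runs alone can't supply the missing wavelengths.

Here the peculiarity is probably spruce's shoulder near 153 ppm, which poplar G need not share. Removing it would strip out S, and breeders would inherit values shifted toward softwood. Subtraction can return about half the ratio given by HSQC or pyrolysis mass spectrometry, over a narrower range, even when the ranking looks sensible.

Please revise the analysis to use constrained peak fitting. Assign 153 ppm to S, and 148.5 and 146.5 ppm to G. Optimise on one representative spectrum, lock positions, widths and shapes, and fit amplitudes alone thereafter, taking S/G from the areas. Repeat about seven times, varying the starting Gaussian fraction from 90% to 10%, and report the mean and standard deviation. That spread reflects fitting sensitivity only. Because the discrepancy isn't consistent across laboratories, also budget for HSQC on several genotypes to check the values before depositing them.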